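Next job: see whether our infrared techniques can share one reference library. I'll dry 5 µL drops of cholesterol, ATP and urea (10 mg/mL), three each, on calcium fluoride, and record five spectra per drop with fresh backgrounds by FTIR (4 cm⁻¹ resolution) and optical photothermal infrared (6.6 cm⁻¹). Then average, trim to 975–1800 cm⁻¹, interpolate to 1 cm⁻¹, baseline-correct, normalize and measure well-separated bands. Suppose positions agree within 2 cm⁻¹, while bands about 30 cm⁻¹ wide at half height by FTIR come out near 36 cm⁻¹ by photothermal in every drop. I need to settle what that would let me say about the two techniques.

A measured band is the sample's band convolved with the instrument's line shape, and interpolating to 1 cm⁻¹ does not alter that. Could the coarser photothermal resolution explain the extra width? For roughly Gaussian shapes, widths add in quadrature, so a 30 cm⁻¹ FTIR band would become √(30² − 4² + 6.6²), or about 30.5 cm⁻¹. Even linear addition, appropriate to Lorentzian shapes, gives only about 32.6 cm⁻¹. Reaching 36 cm⁻¹ with a Gaussian line shape would need a resolution near 20 cm⁻¹. The settings are too similar to account for it.

I could therefore say that, on these dried samples, the two techniques agree on band position, but photothermal bands are reproducibly about 20% broader, mostly for reasons other than nominal resolution. The data would not identify the mechanism.

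A shared library should work for identifying these compounds by peak position. For matching full band shapes or fitting widths, I would keep technique-specific references or an empirical correction, since smoothing FTIR spectra to 6.6 cm⁻¹ would leave most of the gap.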